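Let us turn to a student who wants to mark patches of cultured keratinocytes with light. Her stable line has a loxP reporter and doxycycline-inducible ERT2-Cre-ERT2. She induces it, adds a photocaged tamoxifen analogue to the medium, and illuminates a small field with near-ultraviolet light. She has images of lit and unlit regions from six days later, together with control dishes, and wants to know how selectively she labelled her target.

You see an anchor on each end of Cre and a light trigger, and you may wonder whether she needs a different construct. Recall when that worry applies. If each anchor is attached through PhoCl, the protein must come apart in two places before Cre is free. Incomplete cleavage may then leave most of it tethered, which is the reason for placing both anchors behind one cleavage site.

Now ask what her light actually acts on. It removes a cage from a small molecule. That molecule binds ERT2, and the whole fusion enters the nucleus with both domains attached. No protein has to be cut, so she has no reason to rearrange it.

She should proceed with the ordinary analysis. She counts the fraction of reporter-positive cells inside the lit field and at increasing distances from it, since uncaged ligand can diffuse. She compares these with an unlit dish given doxycycline and caged compound, and uses free ligand as her positive control. The excess over dark background, plotted against distance, answers her question.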